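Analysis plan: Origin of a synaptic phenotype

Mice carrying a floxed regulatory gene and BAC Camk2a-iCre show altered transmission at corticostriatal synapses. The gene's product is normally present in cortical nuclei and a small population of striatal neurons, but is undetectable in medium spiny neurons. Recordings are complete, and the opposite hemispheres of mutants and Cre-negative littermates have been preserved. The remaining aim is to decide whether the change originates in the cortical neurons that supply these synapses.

Test for deletion in striatal cholinergic interneurons before assigning the phenotype to cortex. Absence of the protein from spiny neurons seems to leave cortex as the only candidate, but this line also recombines in roughly four of every five cholinergic interneurons, which modulate corticostriatal transmission. Adult CaMKIIα staining cannot exclude them, because even brief Cre expression leaves a permanent deletion.

First, verify the driver's stock identity. The expectation applies to the BAC iCre line and has a narrow evidential base, so it needs checking in the region and at the age used for recording.

Second, label control tissue for the protein together with choline acetyltransferase (ChAT). Determine both the cholinergic share of protein-positive striatal cells, f, and the share of cholinergic cells that express the protein.

Third, breed the driver to a lineage reporter. Divide the number of reporter-positive ChAT cells by the total number of ChAT cells to obtain r.

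Fourth, calculate 1 − f × r, the expected proportion of positive nuclei remaining if other expressing cells are spared and existing protein has turned over. For an efficiently deleted gene largely restricted to these interneurons within striatum, anticipate a fall of 80–90%.

Fifth, count positive nuclei per square millimeter in anatomically matched sections from the preserved hemispheres, blind to genotype. Compare animal means with the prediction, allowing for differences in recombination between loci.

Sixth, compare ChAT cell densities. Normal density shows that the cells survive, and is entirely compatible with their having lost the gene. A decrease points to cell loss or reduced ChAT expression.

Finally, if both populations lack the protein, repeat the recordings after cortical viral Cre. ChAT-Cre offers a complementary test, but also targets nearly all basal forebrain cholinergic neurons. If those express the gene, require a striatum-restricted manipulation or local rescue before concluding that the interneurons are responsible.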